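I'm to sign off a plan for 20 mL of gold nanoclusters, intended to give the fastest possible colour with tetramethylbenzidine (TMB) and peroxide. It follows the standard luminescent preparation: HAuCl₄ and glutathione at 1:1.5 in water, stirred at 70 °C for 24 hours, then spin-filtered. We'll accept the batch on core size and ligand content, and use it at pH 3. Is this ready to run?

The method was developed to deliver one property, and we want a different one. Whenever a preparation is borrowed like that, its settings come along, including those nobody writes down because nothing is added to set them. They needn't suit the new job, and checks on composition may pass a product that performs badly.

Here the unwritten setting is the growth pH, which the gold acid leaves near 2. That serves for luminescence. I couldn't deduce its effect on catalysis, but it is known: clusters grown at pH 10 oxidise TMB roughly 30 times faster, with similar size and ligand content. Gold oxidation state or ligand bonding may explain it, though neither is proven. We would approve a sluggish batch and take its rate as normal.

So I'll amend the plan. I'll mix 14.72 mL water with 2.00 mL fresh 20 mM HAuCl₄, quickly add 3.00 mL of 20 mM glutathione, then add 280 µL of 1 M NaOH and confirm about pH 10 before heating. The assay stays at pH 3, because activity falls at neutrality. Acceptance will rest on the blank-subtracted initial slope at 652 nm, compared with a small unadjusted batch at equal gold concentration.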